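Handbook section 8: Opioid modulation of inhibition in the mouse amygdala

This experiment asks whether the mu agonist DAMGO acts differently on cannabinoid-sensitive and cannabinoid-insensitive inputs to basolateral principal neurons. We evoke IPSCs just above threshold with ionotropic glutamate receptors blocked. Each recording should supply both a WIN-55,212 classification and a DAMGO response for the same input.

1. Submerge 300 µm slices and perfuse at 10-12 ml/min and 32 °C. Do not assume that WIN will clear under slower or cooler conditions.
2. Collect 5 minutes of baseline at 0.1 Hz to learn how much the input fluctuates.
3. Give 1 µM WIN for 2 minutes, and stop even if the IPSC is still shrinking. Classification needs only partial suppression. The customary 10 minutes or more washes out poorly, probably because this lipophilic drug builds up in tissue.
4. Average the sweeps covering the dip, failures included, and compare them with baseline windows of equal length. Single responses are too variable to judge.
5. Wash for about 5 minutes without a CB1 antagonist, which would leave the receptors occupied.
6. Add DAMGO only after a stable return to the baseline range, since lingering suppression would distort its effect. Otherwise, extend the wash or reject the recording.

Support for this washout is thin and comes from rat hippocampus, so confirm it in amygdala pilots. If it fails, move WIN to the end.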